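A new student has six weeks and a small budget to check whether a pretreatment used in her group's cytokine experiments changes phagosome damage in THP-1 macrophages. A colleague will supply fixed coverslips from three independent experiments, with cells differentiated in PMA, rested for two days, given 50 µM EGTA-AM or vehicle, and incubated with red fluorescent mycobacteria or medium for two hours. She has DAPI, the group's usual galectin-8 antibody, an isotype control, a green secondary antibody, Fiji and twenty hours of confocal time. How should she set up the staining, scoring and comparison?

Galectin-8 suits this question because it binds glycans exposed on damaged phagosomes without needing calcium, so EGTA-AM is unlikely to disable the marker itself. Chelation could slow calcium-dependent membrane repair, and cleavage of the AM ester releases some formaldehyde and acid. Both would matter for a claim about mechanism, but both are part of the pretreatment whose net effect is being tested. Any resulting injury to lysosomes should show up as puncta on the uninfected, treated coverslips.

Calcium buffering might also alter uptake, which would make puncta per cell misleading. Expressing damage as a fraction of cell-associated bacteria largely removes that risk, although some surface-bound organisms may remain in the count. The antibodies could bind Fc receptors on THP-1 cells, but ordinary blocking and the isotype control address this. Bright red bacteria could contribute green signal, which the infected isotype coverslip would reveal. DAPI can stain bacterial DNA too, but this is harmless when bacteria are identified in red. None of these calls for extra reagents or another experiment.

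The routine approach should serve. She should permeabilise and block using the group's usual protocol, stain all conditions from each experiment together, and include an infected isotype coverslip. Sequential confocal z-stacks at fixed settings, from fields chosen in the DAPI channel, should cover roughly 100 to 200 bacteria or clumps per infected condition per experiment, with a similar number of uninfected fields. This will probably take twelve to fifteen hours. On coded files in Fiji, she should score each bacterium or clump within a cell as positive when it has a galectin-8 ring or adjoining patch above a threshold set beforehand from the controls. The comparison is the percentage positive with EGTA-AM versus vehicle, shown as three paired values with the mean difference and its confidence interval. With three experiments, a large, consistent shift at two hours will be informative, while a small one will remain unresolved.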